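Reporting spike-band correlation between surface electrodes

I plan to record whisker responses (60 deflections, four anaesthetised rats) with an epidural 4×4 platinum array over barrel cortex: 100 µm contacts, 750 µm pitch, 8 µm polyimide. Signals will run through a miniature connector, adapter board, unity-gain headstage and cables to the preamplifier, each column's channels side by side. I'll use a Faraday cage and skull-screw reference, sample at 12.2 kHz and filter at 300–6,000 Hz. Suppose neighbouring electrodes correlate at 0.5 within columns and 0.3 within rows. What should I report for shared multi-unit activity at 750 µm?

Report both correlations as raw measurements, with 0.3 as a provisional upper estimate for shared activity along rows. Do not present 0.5, or the average of 0.4, as shared multi-unit activity at 750 µm.

Both sets of neighbours are equally far apart on the cortex, but column neighbours also run side by side in the wiring. Capacitance between adjacent conductors copies some of each signal into the next channel, particularly at spike-band frequencies and in the high-impedance path through the array, connector and adapter. The headstage reduces coupling downstream, but cannot remove mixing that has already happened, and a Faraday cage does not prevent it. The higher correlation appears exactly where this crosstalk would put it. Barrel cortex can also have directional correlations, but your layout confounds direction with wiring, so these numbers cannot separate the two.

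Row neighbours are the cleaner comparison, although their 0.3 still includes anything contributed by the common skull-screw reference and distant sources. Compare it with widely separated pairs to gauge that background.

Before interpreting the extra 0.2, drive one channel at a time through an electrode-like impedance, with the others similarly terminated, and measure the leakage across 300–6,000 Hz. You can also rotate the array by 90 degrees. An excess that stays with the array's columns points to the hardware, whereas one that stays with the anatomical direction points to the cortex.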